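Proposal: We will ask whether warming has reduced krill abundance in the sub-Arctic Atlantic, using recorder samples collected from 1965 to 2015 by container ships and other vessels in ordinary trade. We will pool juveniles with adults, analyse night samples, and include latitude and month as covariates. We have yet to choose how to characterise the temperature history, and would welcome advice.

Review: Your sample's composition is free to vary along the very axis you are studying. Whenever unlike subgroups enter in changing proportions, the average moves although no subgroup need change. Fly workers meet this with slow-growing wing cells, which for unknown reasons cover less tissue in males, so a male-heavy batch mimics a treatment effect.

Your subgroups are warmer and colder waters, in proportions set by trade. Borrowing the provincial trend would overstate the warming in your samples, and could pin a krill decline on the wrong cause. Recorder locations in this province show no temperature rise, even with your covariates. Sampling cancels the whole signal, probably because the routes wander.

Please build two temperature histories from a single gridded product. One should contain only the cells and months sampled, binned and weighted as for krill, and the other every cell and month. Narrow the region if much is icebound or far from any route. Fit identical month, latitude and year models, and report both year slopes with intervals. If they conflict, do not attribute the krill trend to regional warming without further evidence.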